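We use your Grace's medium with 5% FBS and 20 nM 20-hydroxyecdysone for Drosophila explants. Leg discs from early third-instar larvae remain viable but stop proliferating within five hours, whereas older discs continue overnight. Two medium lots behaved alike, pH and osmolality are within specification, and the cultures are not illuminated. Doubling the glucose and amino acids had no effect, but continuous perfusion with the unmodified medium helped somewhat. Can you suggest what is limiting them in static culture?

My best bet is extracellular adenosine, which suppresses fly cell proliferation. Larvae clear it with secreted deaminases, but in static culture it can build up, and flow would wash it away. Add adenosine deaminase (ADA) from the start at 8.3 ng/ml, which is 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. ADA can prolong growth in young wing discs, while older ones manage without it. The benefit in leg discs is uncertain, so test it before changing hormones, and titrate if needed, as enzyme and serum lots vary. Also use only a few discs per millilitre and remove damaged tissue.

The next possibility is too little insulin-like signalling. This medium supplies only the traces in serum, which perfusion would replenish, and extra glucose and amino acids cannot replace that signal. If ADA doesn't help, try bovine or human insulin at 0.1, 1 and 10 µg/ml, added fresh, and score late as well as early because the benefit can be transient. The 20 nM ecdysone may also be high for this stage, so compare 5 and 10 nM. Oxygen is also worth checking because perfusion improves its supply, although hypoxia should affect the larger, older discs more. The fix is medium only 1 to 2 mm deep or a gas-permeable dish.

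First compare sibling discs in static culture with ADA or vehicle. Use six to eight closely staged discs per condition, and count phospho-histone H3-positive cells per area at five and ten hours against freshly dissected discs. If they still stall, compare your usual static culture with added insulin, lower ecdysone, a shallow gas-permeable culture of the same volume, gentle rocking, and complete medium changes every two hours. Rescue by insulin or lower ecdysone points to hormones, and rescue in the permeable dish points to oxygen. If only rocking helps, the problem is local exchange. If only replacement helps, something is being depleted or accumulating, and you can tell which by putting fresh discs in spent medium, since an accumulated inhibitor should still act when diluted with fresh.

If nothing works, try about 5% fly extract or medium conditioned with larval fat body, which can supply growth factors that serum lacks. Failing that, combine perfusion with your best condition and cover the period with short, overlapping cultures.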